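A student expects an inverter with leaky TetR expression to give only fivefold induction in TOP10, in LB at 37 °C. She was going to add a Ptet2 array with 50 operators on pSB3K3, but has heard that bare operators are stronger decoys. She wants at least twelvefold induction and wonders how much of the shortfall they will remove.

Question 1. How much improvement is reasonable to expect?

Tens of bare operators per plasmid can roughly triple fold induction in this kind of inverter. Starting from fivefold without a decoy, about fifteenfold is plausible. That could close her whole gap, although it is not a promise for any particular length.

Question 2. Can she calculate the advantage over her planned promoter array?

No. Fifty bare operators will change output more than fifty within promoters, but she cannot assume a fixed conversion factor. The rough tripling is relative to having no decoy, and her actual gain must come from dose-response measurements.

Question 3. Should she add many more sites to be safe?

No. Strong decoys can cost an inverter tenfold or more in sensitivity, and a few hundred operators can flatten its response. She should build arrays of 10, 25, 50 and 75 bare operators with varied 10–30 bp spacers, no sigma factor binding elements and a downstream terminator. After measuring them beside the empty backbone, she should keep the shortest that reaches twelvefold.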